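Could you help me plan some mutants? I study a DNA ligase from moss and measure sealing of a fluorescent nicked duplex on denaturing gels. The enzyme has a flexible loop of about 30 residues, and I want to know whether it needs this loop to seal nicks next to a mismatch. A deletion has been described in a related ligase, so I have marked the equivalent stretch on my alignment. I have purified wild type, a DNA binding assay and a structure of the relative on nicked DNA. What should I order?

Order a set of constructs that separates the loop's body from its hinges. A borrowed deletion can include an ordered residue at the edge that positions the DNA. Losing that one residue can cripple the enzyme and make the whole loop look essential.

1. Map both endpoints onto the relative's DNA-bound structure, and mark nearby residues that touch DNA. Where the structure is unclear, suspect conserved arginines and lysines at the edges.
2. Make your main deletion inside the disordered, variable interior, keeping every marked residue. This choice matters most.
3. If you also want the published deletion, pair it with an add-back that restores only the suspect residue. If there is no clear suspect, shorten the deletion from each end separately.
4. Change each suspect to alanine in the otherwise intact ligase.
5. Titrate all constructs beside wild type over about a thousandfold range on the mismatched nick, at a fixed reaction time. Record how much enzyme seals the same fraction of DNA.

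If the interior deletion and add-back are active while the alanine mutant is impaired, assign the defect to the hinge. The body is then dispensable in this assay. If a deletion that spares the hinges still impairs a folded ligase, the body probably contributes. In that case, mutate its conserved residues in combination, since they may cover for one another.

Your binding assay cannot replace these comparisons, because an enzyme can hold DNA normally while aligning it poorly for chemistry. Good sealing of a matched nick would not implicate the body either, since one lost contact might matter mainly on the harder substrate.

Direct evidence for rescue by a single boundary residue is narrow, and some loop bodies do matter. Let these constructs decide for your ligase, and repeat the comparison for each activity you intend to discuss.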